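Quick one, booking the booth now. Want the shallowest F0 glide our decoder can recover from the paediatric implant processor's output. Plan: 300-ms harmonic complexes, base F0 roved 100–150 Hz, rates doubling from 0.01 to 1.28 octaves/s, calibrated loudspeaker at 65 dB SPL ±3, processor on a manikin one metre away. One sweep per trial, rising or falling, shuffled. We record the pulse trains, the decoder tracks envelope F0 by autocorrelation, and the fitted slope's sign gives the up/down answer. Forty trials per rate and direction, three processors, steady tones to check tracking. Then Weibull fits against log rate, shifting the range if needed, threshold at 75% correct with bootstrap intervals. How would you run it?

Putting the rates into hertz shows us what the decoder faces. Over 300 ms from 125 Hz, the slowest glide moves roughly a quarter of a hertz and the fastest roughly 30 to 40 Hz. That is a wide bracket. An algorithm may beat a listener considerably, but you already allow for shifting the range if it does.

Could it answer from the wrong cue? Roving the base frequency weakens any link between average pitch and direction, and the decision uses only the slope's sign anyway. Gain control may distort the envelope near onset, but level roving and shuffling keep that from lining up with direction. Steady tones should expose spurious drift, and equal numbers of rising and falling trials keep overall chance at 50%. A fixed clock mismatch between playback and recording would rescale frequency without reversing a slope.

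Next we need F0 to survive the processor. At typical stimulation rates of roughly 900 pulses per second per channel, we get six to nine pulses per period, and neighbouring harmonics sharing a channel will beat at F0. Coarse pulse timing or channel selection may hide the smallest glides, as may the autocorrelation's resolution. Those limits belong to the processor and decoder you want to measure, however, and gross tracking errors should show up on the steady tones.

Reflections can alter harmonic phases and reduce envelope depth, but a booth at one metre should keep that modest, and the manikin preserves a realistic microphone path. Eighty trials per rate give a standard error of roughly five percentage points near 75%, adequate for a fit across several rates.

I would book the booth and run it as planned. I am fairly confident that the risk of a misleading threshold is low for this decoder and these processors under the stated conditions.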